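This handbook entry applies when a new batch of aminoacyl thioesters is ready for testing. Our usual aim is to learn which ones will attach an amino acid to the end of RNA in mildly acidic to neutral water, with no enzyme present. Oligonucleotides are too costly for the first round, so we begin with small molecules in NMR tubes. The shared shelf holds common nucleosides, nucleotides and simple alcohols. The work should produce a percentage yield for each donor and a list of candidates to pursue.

1. **Take plain adenosine as the acceptor.** This choice matters most. AMP dissolves more easily and looks closer to RNA, but AMP, ADP and ATP all react far less and invite false negatives. RNA's terminal residue bears a singly charged phosphodiester, and such diesters behave much like nucleosides. Additional charge is thought to raise the diol's pKa. Glycerol is no substitute, because it does not react.

2. **Leave the 5′-hydroxyl unprotected.** Although it is a primary alcohol, it takes up very little amino acid under these conditions.

3. **Prepare 20 mM acceptor and 200 mM thioester in 0.5–1 M MES, pH 6.5, at room temperature.** If solid remains, reduce the nucleoside to 2 mM instead of reaching for a nucleotide. The donor needs a free amine, because N-acylation stops the reaction. Working at pH 8–9 gains speed at the expense of yield, selectivity and ester lifetime.

4. **Monitor by proton NMR for at least 24 hours.** Report the combined H1′ area of the 2′-, 3′- and bis-esters as a percentage of all nucleoside H1′ area. A simple alanine thioester is a useful benchmark and should reach about 20–25%.

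5. **Run 2′-deoxy and 2′,3′-dideoxy controls.** Both lack the diol, so near absence of product confirms the reacting site.

6. **Add an AMP tube whenever conditions change.** Findings elsewhere are mixed, and this checks whether the suppression holds in your system.

7. **Confirm candidates on labelled RNA paired with its complement.** Single strands also react at internal 2′-hydroxyls and overstate terminal yield. Closely ranked donors may swap places at this stage.

8. **Use cold denaturing gels near pH 5.** These conditions protect the esters. Include a duplex with a 3′-phosphate on the labelled strand, which should be almost unreactive.

9. **Reassess for enzymes, organic solvents or donors able to acylate phosphate.** The model may fail there, so first compare nucleoside, monoester and diester against a short RNA.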